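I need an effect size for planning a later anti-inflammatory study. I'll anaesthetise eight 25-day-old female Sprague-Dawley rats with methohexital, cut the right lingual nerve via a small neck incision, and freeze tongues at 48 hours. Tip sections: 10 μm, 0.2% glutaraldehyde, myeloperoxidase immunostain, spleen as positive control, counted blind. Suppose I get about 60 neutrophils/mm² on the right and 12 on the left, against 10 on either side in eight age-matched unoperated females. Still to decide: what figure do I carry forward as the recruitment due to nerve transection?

Your unoperated rats differ from the others in anaesthesia and surgery as well as nerve section, so the first question is whether the operation alone could put those neutrophils in the tongue. A systemic response should reach both sides, yet the left has 12/mm² against a baseline of 10, which leaves very little to explain. Local wound inflammation could be one-sided, but a small neck incision is well away from the tip, and neutrophils leave vessels close to the signal that recruits them. It is unlikely to produce much of a fivefold difference there, even though only a sham would formally exclude it.

A numb tongue can also be bitten, drawing neutrophils to a wound on the denervated side. To account for your result, that would have to affect the sampled tips in much of the group, and it should show as epithelial breaks with dense local infiltrates. You can look for those in the same sections. With intact epithelium, I would not discount the figure.

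Finally, myeloperoxidase staining can include some monocytes and cells still inside vessels, while fixation can mask some antigen. Both sides share the processing, and the low control counts show that background is small. Vascular pooling would have to be very large to mimic this increase and would be obvious under the microscope. These effects mainly make the absolute density specific to your staining and section thickness.

I would carry forward about 50 additional neutrophils/mm² at 48 hours. The paired difference is 48 and the difference from unoperated rats is 50, so the choice hardly matters. Use 48 for the calculation, with the standard deviation of the individual right-minus-left differences. A treatment that halved recruitment would remove about 24/mm², taking the right side from 60 to about 36.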